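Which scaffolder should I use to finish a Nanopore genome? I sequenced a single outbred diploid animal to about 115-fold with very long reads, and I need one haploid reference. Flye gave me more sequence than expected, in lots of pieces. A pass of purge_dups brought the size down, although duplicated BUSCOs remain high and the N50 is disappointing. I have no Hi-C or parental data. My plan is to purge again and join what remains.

Try rebuilding from filtered reads before you join anything. Where the two haplotypes differ strongly, the assembler sees alternative paths, outputs both and breaks the contig. Purging deletes redundant allelic contigs, called haplotigs, but leaves the breaks. If you withhold the reads behind those haplotigs, Flye can often assemble straight through.

1. Note total length, contig N50, and complete and duplicated BUSCO percentages.
2. Identify haplotigs in the unpurged assembly with purge_dups.
3. Map your current reads with LAST, then last-split, which places each segment uniquely. Leave the haplotigs in the target so each read can find its own allele.
4. Drop reads placed on haplotigs, retaining all others, including unmapped ones. For split reads, dropping those with most aligned bases on haplotigs is sensible, though untested.
5. Run Flye from scratch on what remains.
6. Go back to step 1, keeping each assembly, until no haplotigs are flagged. Set new cutoffs from the coverage histogram every time. Filtered loci now have about half depth, so that alone no longer marks a haplotig.
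7. Choose the round with the best balance of contiguity and low duplication, which need not be the final one. Exclude any that lost appreciable completeness, judging against your draft and close relatives under identical BUSCO settings.
8. Polish your choice and map the unfiltered reads back. Expect mostly full depth, except in hemizygous sex-specific regions or where alleles are too different to align.

You will get a mosaic, so this is unsuitable for anyone needing both haplotypes. Half the coverage must also be enough to assemble, which yours should be.

Support comes only from small tunicate genomes, and there is no benchmark against purging plus long-read scaffolding. Keep your once-purged version and measure whether you have improved on it.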